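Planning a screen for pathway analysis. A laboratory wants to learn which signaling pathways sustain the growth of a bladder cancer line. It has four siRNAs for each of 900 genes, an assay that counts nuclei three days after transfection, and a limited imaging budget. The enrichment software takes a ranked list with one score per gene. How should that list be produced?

Enrichment inherits the ranking's errors, chiefly sequence-specific off-target effects, which repetition cannot remove. Combine each gene's four siRNAs equally in one well, at 20 nM total, and screen twice. Normalize within plates, average the duplicates, and rank. This can be as reproducible as averaging four separate wells, with a quarter of the wells per replicate. Spend the savings on new sequences against the top genes, including those driving the leading pathways. Because laboratories report mixed results, first test both formats on a subset against another vendor's siRNAs, keeping pools unless singles clearly agree better.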